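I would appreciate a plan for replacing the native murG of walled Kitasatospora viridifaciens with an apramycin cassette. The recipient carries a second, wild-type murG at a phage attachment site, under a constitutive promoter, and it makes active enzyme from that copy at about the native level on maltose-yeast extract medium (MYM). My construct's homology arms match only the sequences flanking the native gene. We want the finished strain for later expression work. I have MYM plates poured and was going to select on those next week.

A selection plate reveals only mutants that survive the moment of gene loss on that medium, which can be harder than growing there later. This matters when a cell loses its only murG and must rely on the substitute enzyme MglA. Such deletions should be recovered on high-sucrose L-phase medium and moved to MYM afterwards.

Your recipient, though, already makes active MurG from a second copy that the construct will leave alone. The cells never have to switch to MglA, so use the MYM plates you have poured.

Carry out your usual mating at 30°C, and overlay after about 20 hours with apramycin at 50 µg/mL, plus nalidixic acid to remove the donor. Expect to wait about a week. Restreak on MYM and pick colonies that keep apramycin resistance but lose the backbone marker. Confirm the replacement with primers specific to the native locus, because primers inside murG will also amplify your added copy. Make that PCR sensitive, as these cells carry multiple chromosomes. Finally, verify that the added copy is still present, and stock a few independent isolates.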